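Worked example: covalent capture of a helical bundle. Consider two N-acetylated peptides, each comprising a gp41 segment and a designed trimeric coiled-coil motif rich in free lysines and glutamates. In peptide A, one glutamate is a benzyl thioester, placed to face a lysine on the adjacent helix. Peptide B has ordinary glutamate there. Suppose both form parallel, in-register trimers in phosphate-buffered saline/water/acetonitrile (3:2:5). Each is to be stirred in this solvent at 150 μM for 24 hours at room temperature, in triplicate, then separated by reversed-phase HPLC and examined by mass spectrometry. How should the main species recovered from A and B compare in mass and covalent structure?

The detail that stands out is that a reactive thioester sits in a peptide full of free lysines, in a partly aqueous solvent. In principle it could hydrolyse or acylate the wrong amine, giving a mixture instead of one captured bundle.

For that to dominate, these routes would have to compete with the lysine held opposite the thioester. Near neutral pH, lysines are mostly protonated and alkyl thioesters react slowly with both water and dilute amines. Lysines on other bundles are present at only around millimolar concentration, while those elsewhere in the same bundle are mostly held away by the helical structure. The facing lysine has a far higher effective concentration, and acetylation removes the N-terminal amine as a competitor. Given the parallel, in-register trimer, the intended reaction should win, with side products appearing as minor peaks.

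In A, that lysine attacks the thioester, forming an isopeptide bond and releasing benzyl mercaptan (124 Da). The threefold symmetry repeats this at every interface, so each chain is joined to both neighbours by a total of three bonds. This trimer survives the denaturing conditions of HPLC and mass spectrometry.

In B, the glutamate can form a salt bridge with lysine, but an unactivated carboxylate will not form an amide under these conditions. Its bundle comes apart during analysis.

If one B chain has mass M, one unreacted A chain has mass M + 106 Da. The captured product therefore has mass 3(M + 106) − 3(124), or 3M − 54 Da.

**A should give mainly a covalent trimer with three interchain Lys–Glu isopeptide bonds, at 3M − 54 Da, while B should give unchanged monomer at M.**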